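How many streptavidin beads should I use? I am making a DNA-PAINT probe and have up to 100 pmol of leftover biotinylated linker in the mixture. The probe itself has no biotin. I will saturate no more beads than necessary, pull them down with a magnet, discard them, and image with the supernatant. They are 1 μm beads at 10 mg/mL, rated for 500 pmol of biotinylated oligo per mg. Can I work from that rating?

Divide your linker amount by the rated capacity: 100 pmol at 500 pmol/mg needs 0.2 mg, or 20 μL of beads. Doubling that gives a reasonable margin.

The rating misleads when you need the number of docking sites that imagers can reach on a linker-saturated bead. That number can be about a thousandfold lower and requires counting individual binding events. Your beads are discarded before imaging, so no imager has to reach anything on them. You only need them to capture biotinylated DNA, which is exactly what the rating describes.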